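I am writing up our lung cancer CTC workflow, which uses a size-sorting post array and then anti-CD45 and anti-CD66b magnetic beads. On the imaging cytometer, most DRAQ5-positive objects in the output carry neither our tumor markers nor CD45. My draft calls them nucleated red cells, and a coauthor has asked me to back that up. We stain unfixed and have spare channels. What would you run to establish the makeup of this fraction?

I would test for bare nuclei, which may considerably outnumber the nucleated red cells. They can sort with whole cells but lack surface antigens, so extra antibodies would leave them unexplained.

1. Add fluorescent concanavalin A, which binds nuclear envelope glycans, along with CD16, glycophorin A and CD41.
2. Choose its cutoff by titrating on isolated nuclei and whole cells, since cell surfaces can bind it too.
3. Among tumor-marker-negative objects, count bare nuclei (concanavalin A), leukocytes (CD45/CD16), erythroblasts (glycophorin A) and megakaryocytes (continuous CD41 with matching morphology, ignoring platelet specks). Require the other three stains to be negative, and leave other patterns unassigned.
4. Verify in brightfield that the nuclei lack cytoplasm, and process healthy blood identically.
5. Give counts per milliliter of blood and as shares of all DNA-positive, tumor-marker-negative objects.

Coverage can exceed 90%, so recheck staining if yours is much lower. The proportions are not well established and vary by patient and device. Meanwhile, have your draft say that the fraction is probably mostly bare nuclei with fewer erythroblasts, and that this is unconfirmed.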